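An embryologist would naturally assume that a retinal cell stained for neurofilament-M is a ganglion cell. In the early chick, however, other classes of neuron pass through a stage of making this protein, and counting every stained cell overstates the ganglion population.

An immunologist might likewise trust a fluorescent streptococcal sugar to pick out B cells with matching antibodies. It stains additional B cells, probably through their general sugar receptors, despite decoy controls. Each label admits a population that its user never intended.

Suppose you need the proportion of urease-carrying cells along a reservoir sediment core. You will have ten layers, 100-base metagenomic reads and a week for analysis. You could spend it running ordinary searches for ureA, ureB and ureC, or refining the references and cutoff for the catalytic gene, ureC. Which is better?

The second option stakes everything on one signature in a poorly known community, where unrelated members may share it and swell the total. Stray protein fragments would correspond to the extra stained cells, exaggerating urease and perhaps distorting its profile.

This needs testing for urease, but it has a precedent. In seawater, the C-P lyase marker phnJ can outnumber its obligate partner about tenfold and trend against it, probably through spurious matches that survive curation and tuning. Take the first option.

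1. Confirm that the three genes co-occur in reference genomes.
2. Correct each count for length and copies, and normalise to universal single-copy genes.
3. Look for ratios near one, judging tolerance by counting error and single-copy gene scatter.
4. Recalculate using lineages found for every subunit.
5. Report prevalence and trend where all three agree. Otherwise, list each estimate.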